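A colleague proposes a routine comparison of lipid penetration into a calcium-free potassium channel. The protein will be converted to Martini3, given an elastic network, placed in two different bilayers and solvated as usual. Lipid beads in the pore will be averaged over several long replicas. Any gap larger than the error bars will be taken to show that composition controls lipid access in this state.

Such a gap could hold only while the pore is wet. Calcium-free Aplysia BK usually dewets atomistically, yet remains hydrated and lipid-poor in Martini3 with intersubunit elastic bonds. Excluding its water raises entry sharply and leaves almost no membrane difference. More replicas would not expose this, so check this channel's water and lipid counts against atomistic data for the same state. If only the atomistic pore dries, add a matched water-excluded run per bilayer as the best available stand-in, and state the composition effect for each hydration condition.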